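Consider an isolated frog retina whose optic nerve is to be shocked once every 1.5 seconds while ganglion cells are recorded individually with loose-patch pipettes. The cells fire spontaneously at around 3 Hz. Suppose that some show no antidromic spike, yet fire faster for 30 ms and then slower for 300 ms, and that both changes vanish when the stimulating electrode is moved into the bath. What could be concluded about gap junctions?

Misassigned spikes from a neighbour are little concern, because each pipette records a single cell. The difficulty lies in arguing from "not directly triggered" to "driven by other cells". Those possibilities aren't exhaustive. Intense, synchronous stimulation may also shift a cell's own readiness to fire, and successive parts of one response need not share a cause.

In this case, the missing antidromic spike argues against direct invasion from the axon, and the bath result argues against stray current. Neither addresses an excitability change that depends on stimulating the nerve. Calling all these cells coupled could considerably exaggerate the network.

Salamander retina gives grounds for that suspicion. There, blocking gap junctions abolishes the slow suppression and leaves the quick excitation, which may be partly intrinsic. Whether frog behaves likewise has to be checked. For now, the supposed result shows only that both phases depend on nerve stimulation.

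To go further, collect 100–200 trials from each cell before and during 100 µM meclofenamic acid, comparing each phase with the 320 ms before the shock. In separate recordings, apply 100 µM picrotoxin and 1 µM strychnine. Suppression lost under both treatments would support a route through coupled inhibitory amacrine cells. Excitation that remained after meclofenamic acid had removed suppression should be reported as unlikely to arise from coupling alone.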